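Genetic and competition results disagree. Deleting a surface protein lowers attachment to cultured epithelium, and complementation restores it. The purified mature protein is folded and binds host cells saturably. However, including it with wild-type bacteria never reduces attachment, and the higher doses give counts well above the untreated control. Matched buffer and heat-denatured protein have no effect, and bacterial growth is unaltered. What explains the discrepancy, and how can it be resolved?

The likeliest explanation is that the added protein bridges bacteria to host cells. Competition assumes that it only occupies host receptors, but a complete mature protein may also bind the bacterial surface, through a wall-binding domain or self-association. It then supplies extra adhesin, which agrees with the genetics, and raising the dose can add more bridges. The main alternatives are bacterial aggregation and a host response that increases attachment.

1. Measure binding of the protein to intact bacteria by flow cytometry, with antibody-only controls, and pretreat each partner separately. Incubate either bacteria or host cells with an enhancing dose for 30 minutes, wash, and compare attachment with simultaneous addition. Enhancement carried by washed bacteria supports coating or aggregation. Enhancement carried by host cells fits bridging or a host response.
2. Include the deletion mutant. If added protein restores its attachment and is detectable on washed bacteria by immunostaining or blotting, that strongly supports reattachment to the surface. Enhancement of only the wild type suggests association with the resident protein.
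3. Check aggregation by microscopy, both in suspension and on the monolayer, and include wells without cells. More individually attached bacteria favour bridging, while clusters favour agglutination. Quantify by imaging too, since clumps distort colony counts.
4. If host pretreatment enhances attachment, repeat at 4 °C or on lightly fixed cells, after confirming that the protein still binds. Persistence argues against an active host response.

To obtain a true competitor, make domain fragments and find one that binds host cells without binding or aggregating bacteria. Removing a predicted wall-binding or oligomerisation region, or the N-terminal region of a mature lipoprotein, is a sensible start. Bacterial binding should fall to background, since even weak binding can bridge. Confirm folding, then preincubate host cells with about 0.1 to 100 times its apparent dissociation constant and keep it present during attachment. Run the full-length protein and an irrelevant protein alongside. Inhibition by the fragment with enhancement by the full-length protein would resolve the discrepancy. If the activities cannot be separated, use Fab fragments against the protein, since intact antibodies can also crosslink bacteria.

Even a good monomeric competitor may struggle against multivalent attachment. Deletion, complementation and saturable binding already make a strong case for an adhesin, and coated beads can test whether it is sufficient without relying on competition.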